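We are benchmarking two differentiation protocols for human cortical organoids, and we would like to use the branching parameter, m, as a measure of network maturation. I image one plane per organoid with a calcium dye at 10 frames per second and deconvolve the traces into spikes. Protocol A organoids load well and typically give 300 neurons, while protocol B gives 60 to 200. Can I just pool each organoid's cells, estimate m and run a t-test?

**Best answer:** Hold off on the t-test, because it might only detect dye loading. The standard estimator, multistep regression, is reputed to be immune to subsampling, but that assumes spikes go missing at random. You watch the same few cells throughout and lump their spikes into 100 ms frames. Together, these conditions can drag m down, badly so with fewer than about 100 cells, which would make protocol B look immature.

Measure the dependence first. In each stationary recording, pick n neurons at random and add up their spikes per frame. Find the regression slope r_k of activity k frames later on current activity, and fit r_k = b·m^k. Do this many times at several values of n, then graph m against n.

With protocol labels masked, take a single n on the plateau. Start by considering 125 or more, although that figure comes from one model and may not suit organoids. Test each organoid's mean m at that n, and state how many organoids per protocol had too few cells. Then see whether the conclusion holds at smaller and larger n. If the graphs are still climbing, your values are probably underestimates.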